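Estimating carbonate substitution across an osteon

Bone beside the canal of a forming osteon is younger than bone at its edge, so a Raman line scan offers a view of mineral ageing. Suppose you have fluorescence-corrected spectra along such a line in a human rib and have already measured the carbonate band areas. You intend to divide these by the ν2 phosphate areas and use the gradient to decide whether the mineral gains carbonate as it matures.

In bone spectra, ν2 phosphate overlaps an organic shoulder centred near 393 cm⁻¹ and covering roughly 380–410 cm⁻¹. Integrating both enlarges the denominator, particularly in young, lightly mineralised tissue, and can create an apparent carbonate gain with age. Starting the baseline on the shoulder removes true phosphate, while a narrower window still admits some matrix signal.

The remedy is to model the shoulder separately. Remove any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹. Fit the mean spectrum over 375–500 cm⁻¹ using five non-negative Gaussians: an organic component restricted to 388–397 cm⁻¹, and phosphate components starting around 420, 430, 450 and 460 cm⁻¹. Bound the phosphate widths so that they cannot swallow the shoulder. Then fit every position, keeping centres and widths close to those values.

The denominator is the sum of the four phosphate areas alone, each calculated as 1.0645 × height × full width at half maximum. Before interpreting the gradient, confirm that residuals at 380–410 cm⁻¹ are featureless and that the organic area follows amide III.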